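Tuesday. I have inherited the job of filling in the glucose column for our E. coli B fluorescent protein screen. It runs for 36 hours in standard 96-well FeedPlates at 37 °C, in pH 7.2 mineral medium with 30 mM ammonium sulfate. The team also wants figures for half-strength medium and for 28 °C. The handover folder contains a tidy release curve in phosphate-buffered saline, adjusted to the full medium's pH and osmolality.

These curves arise because water is drawn into the silicone, dissolves the crystals and carries glucose into the well, where the kit detects whatever is still glucose. Inside the matrix the sugar is very concentrated, and ammonia may react with it there. I cannot treat that chemistry as settled, or say whether cells use the products. What matters for my column is that ammonium approximately halves the detectable feed from this plate type.

Our recipe works out to 60 mM ammonium, and the saline has none. However tidy, the inherited curve will be about a factor of two high. Half-strength medium still has 30 mM, above the roughly 20 mM where the effect levels out, so dilution will not remove it.

I will therefore start again with sterile, complete medium at 37 °C. I will use up three wells at each of six times spanning 36 hours, and weigh them so that evaporation does not pass for release.

Next I will fit the masses to m = v_ref × t + m0. Forcing zero would fold the early burst into the rate, so the intercept stays. Points past about 13 mg would be saturating and must go, though I doubt we will reach that.

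Then I need two more series, changing only temperature in one and only medium strength in the other. I expect slower release when cooler and faster release at lower osmolality. I can leave pH aside while it stays within 6.5 to 8.

For both changes together, my prediction is m = v_ref × (v_cool/v_ref) × (v_dilute/v_ref) × t + m0. I will measure that combination separately and look for agreement within about 10%.

Last, I will check live cultures for nearly exhausted glucose and a low oxygen transfer plateau once batch growth ends. I will mark the column as valid for these plates and recipes only. Adding yeast extract would mean recalibrating, as would buying the high-release silicone, which ammonium scarcely affects.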